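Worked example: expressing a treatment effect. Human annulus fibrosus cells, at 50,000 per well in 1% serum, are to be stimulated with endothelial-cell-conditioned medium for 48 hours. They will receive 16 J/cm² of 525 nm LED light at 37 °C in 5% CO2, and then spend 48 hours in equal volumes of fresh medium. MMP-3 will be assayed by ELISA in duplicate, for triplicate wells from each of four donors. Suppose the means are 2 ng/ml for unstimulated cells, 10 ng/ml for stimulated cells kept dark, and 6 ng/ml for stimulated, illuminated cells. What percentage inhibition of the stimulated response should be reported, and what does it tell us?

I first need the part of the signal due to stimulation, which is 10 − 2 = 8 ng/ml. After illumination, 6 − 2 = 4 ng/ml remains above baseline.

If my conclusion later proved wrong despite tidy controls, where would I look? Working back from the ELISA, I doubt that light damaged the measured MMP-3, because it accumulates in fresh medium after exposure. That change also removes most of the conditioned medium. One step earlier, though, I have assumed equal numbers of living cells, which concentration alone cannot show. Cell loss would have to reach about 40% to explain the whole fall. That seems unlikely with this moderate dose of green light under temperature control, particularly as riboflavin, the main photosensitiser in medium, absorbs weakly at 525 nm. Differences in growth should also be small in 1% serum. An endpoint viable cell count would confirm this.

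I would report 50% inhibition of the stimulated response, from (10 − 6)/(10 − 2), calculating it within each donor to show the spread across the four. The 40% figure describes the fall in total MMP-3 concentration. The result tells me that light halved the extra MMP-3 accumulating over 48 hours, leaving it at three times baseline. It does not establish the mechanism or a change in enzyme activity.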